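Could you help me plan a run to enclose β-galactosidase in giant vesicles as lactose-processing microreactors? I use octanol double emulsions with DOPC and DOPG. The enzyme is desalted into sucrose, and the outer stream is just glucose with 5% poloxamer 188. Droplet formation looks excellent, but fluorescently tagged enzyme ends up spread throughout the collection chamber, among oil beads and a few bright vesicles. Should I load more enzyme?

Images like yours can arise when droplets capture their cargo properly, then burst as the octanol peels away, leaving oil and free protein. More enzyme would only brighten the background. Without glycerol, 5% poloxamer can cause such bursting, although some groups use it successfully and the disagreement remains unexplained.

Start with a small run using calcein and a membrane stain, and count filled vesicles. If this also shows rupture, reduce the poloxamer to 0.1% w/v externally and use 0.02% internally. That change matters most.

Next, look for clinging oil. In salt-free sugars, encourage its release with 25 mg/mL of 2:1 DOPG:DOPC, a droplet diameter 1.2 times the channel height, and half a minute of travel at roughly 1 mm/s. Spin stubborn samples for one minute at 2,000 × g.

Finally, restore the enzyme and recheck retention, because these conditions were worked out on just one system. If the enzyme needs salty buffer and separation stalls, try a POPC-based mixture with 20% cholesterol and 30% anionic lipid, replace about 60% of the POPC with DPPC, and centrifuge.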